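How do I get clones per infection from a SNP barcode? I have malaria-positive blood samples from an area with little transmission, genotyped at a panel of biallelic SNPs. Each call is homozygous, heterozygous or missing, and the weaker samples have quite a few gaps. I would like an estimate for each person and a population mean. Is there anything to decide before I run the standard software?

Evidence for extra clones comes from heterozygous calls, because one haploid clone carries one allele per locus. You might therefore expect homozygous samples to stay at one however high you set the upper bound. Yet THE REAL McCOIL's categorical method can place them near a generous bound, particularly when they have many missing or minor-allele calls. Most samples come out correctly, but a few such errors inflate the mean.

So decide maxCOI first. Use the highest clone number credibly supported by independent local genotyping, and keep the starting value, M0, within it. Tabulate each sample's missing, heterozygous and homozygous minor-allele fractions, and distrust high estimates with little heterozygosity.

Next, rerun with other caps and starting values, comparing every individual, including those called single-clone. A homozygous sample that jumps is an artifact. A richly heterozygous sample stuck at the cap may need a higher one, since low caps hide complex infections.

This advice rests on simulations where the true maximum was known. If you lack local data, publish results under several caps.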